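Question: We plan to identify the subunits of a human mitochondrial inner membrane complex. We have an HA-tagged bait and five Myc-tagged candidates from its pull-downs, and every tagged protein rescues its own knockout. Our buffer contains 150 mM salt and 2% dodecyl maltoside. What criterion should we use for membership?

Best answer: People will ask whether the tags ruin function, but your rescues cover that.

Be careful about wanting one criterion for five different proteins. Any compulsory sign loses the true cases that show it weakly. Requiring detectable particles, for example, can discard potent vaccine fusions, which possibly assemble only loosely.

Your likely equivalent is a compulsory reverse IP, which could shorten the subunit list. Trypanosome subunits can fail it, though experience elsewhere is mixed, so check both directions in your cells.

Lead with native co-migration, using untagged cells to identify large anti-HA background bands. Accept reproducible co-migration plus specific precipitation either way. Don't let a missing band disqualify anything, either: human complex IV can shed NDUFA4 in detergent while staying assembled, at a threshold labs disagree on. Titrate down to 0.08% or below, blotting bait and candidate, before retagging or declaring mere association.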